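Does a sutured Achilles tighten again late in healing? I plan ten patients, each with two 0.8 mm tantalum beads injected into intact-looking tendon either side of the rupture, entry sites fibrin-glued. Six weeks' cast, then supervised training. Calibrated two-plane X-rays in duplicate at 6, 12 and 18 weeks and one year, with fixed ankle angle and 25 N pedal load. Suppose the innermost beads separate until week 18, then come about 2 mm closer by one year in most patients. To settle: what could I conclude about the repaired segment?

Bead spacing tracks tendon length provided the beads stay put. Could migration produce the 2 mm? Loose beads would be most likely to shift early, before fibrous tissue encloses them. To mimic this result, they would have to move towards the rupture after week 18, reversing the earlier trend, and do so in most patients. That is implausible for inert beads lodged in intact-looking tendon with sealed entry tracks. The spacing of the two beads within each stump would also reveal an individual wanderer on the films already planned.

Calibrated two-plane imaging should resolve a few tenths of a millimetre, roughly, and the duplicates will give the actual precision. Fixed ankle angle and load make the visits comparable. I would report each patient's change from week 18, with the mean and its confidence interval.

I could conclude that the repaired segment lengthens until about week 18, then shortens by about 2 mm by one year under the standard load. In most of these patients, it does tighten again late in healing.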